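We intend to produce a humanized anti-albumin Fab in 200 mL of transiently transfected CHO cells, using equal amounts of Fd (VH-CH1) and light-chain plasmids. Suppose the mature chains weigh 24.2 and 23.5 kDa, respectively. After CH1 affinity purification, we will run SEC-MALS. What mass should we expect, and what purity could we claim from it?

Start from what the cells can secrete. Most antibodies pair as intended, but certain humanized heavy chains also emerge from transient CHO culture as stable, disulfide-linked homodimers, even with light chain present. Both products contain CH1, so the resin collects both.

Their approximate masses follow by addition:

Fd–light = 24.2 + 23.5 = 47.7 kDa

Fd–Fd = 2 × 24.2 = 48.4 kDa

For an unresolved peak with dimer weight fraction w, SEC-MALS reports 47.7 + 0.7w kDa. Expect about 48 kDa whatever w is, since the entire shift lies within ordinary measurement error. Reduced bands near 25 kDa and a Fab-like melting temperature also fit either product.

We therefore need a measurement that preserves the linked chains and resolves 700 Da. Non-reduced intact LC-MS does both. Calculate precise masses from the sequences, subtract about 2 Da per disulfide, and search for each. An Fd–Fd peak demonstrates dimer without fixing w exactly. Claim pure Fab, within the detection limit, only when Fd–light appears alone.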